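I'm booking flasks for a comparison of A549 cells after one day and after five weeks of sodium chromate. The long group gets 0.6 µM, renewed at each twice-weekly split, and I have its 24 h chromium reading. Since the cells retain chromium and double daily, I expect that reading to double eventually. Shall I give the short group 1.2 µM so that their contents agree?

Choosing 1.2 µM could leave the short group with about six times too much chromium. In passaged A549 cultures, the level can fall to around a third of the first-day reading despite redosing. Evidence for that ratio is narrow, so pilot the long exposure for two weeks, checking weekly that it has levelled off. Subtract untreated background from both readings, then calculate 0.6 µM × chronic level / 24 h level. The answer may be near 0.2 µM. Test doses on either side at the long group's harvest density, and interpolate the match.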